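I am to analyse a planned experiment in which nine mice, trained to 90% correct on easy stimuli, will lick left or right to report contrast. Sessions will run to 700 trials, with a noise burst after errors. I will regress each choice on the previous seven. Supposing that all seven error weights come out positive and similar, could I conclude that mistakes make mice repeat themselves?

I would be giving every error the same label, whatever condition the mouse was in. When one category holds groups that behave differently, its average may describe neither. The Canadian FRAX fracture calculator does this by recording old fractures as yes or no, and so underestimates risk for people who have had several.

My "yes" box would hold attentive slips alongside errors from spells of ignoring the screen and licking one side. Good performers slip rarely, so those spells would count heavily, pushing the weights towards repetition even if attentive mice switch. And why would an error seven trials ago matter as much as the last one? A lasting side bias would explain that. I could not draw the conclusion.

I will plot repetition against the number of consecutive errors, since a rise is the other sign of contamination. My primary analysis will be a GLM-HMM, which infers engagement trial by trial, with one to four states compared on held-out sessions. I will assign trials above 0.8 posterior probability and refit engaged and disengaged trials separately, keeping the original lags. Engaged switching is documented in only one task, so I will test it without tuning the states to produce it.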